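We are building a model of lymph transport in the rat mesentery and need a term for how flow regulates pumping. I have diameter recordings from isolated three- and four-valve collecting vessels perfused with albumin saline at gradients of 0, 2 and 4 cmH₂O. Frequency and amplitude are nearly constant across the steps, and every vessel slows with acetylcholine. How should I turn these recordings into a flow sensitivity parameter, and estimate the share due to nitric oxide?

Hold off on fitting, because these recordings would give a sensitivity near zero that may reflect your preparation. Healthy segments of this length rarely respond at such gradients. Flow equals ΔP/(pipette resistance + vessel resistance), so extra length probably leaves too little shear to release much nitric oxide. Acetylcholine bypasses that requirement.

Collect the model data from two-valve segments in unsupplemented albumin saline, where frequency typically falls by roughly half. Using resistance-matched pipettes, record two minutes each at inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O. Return to 3/3 and require at least 75% of baseline amplitude within ten minutes. Repeat after 20–30 minutes in 100 µM bath L-NAME. The inhibition lost estimates the nitric oxide contribution.

Most long segments will respond with 1 mM luminal L-arginine, but those enhanced responses cannot supply a native parameter. Arginine also competes with L-NAME, so blocking supplemented vessels would underestimate the nitric oxide share.

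The shear explanation is inferred from limited evidence. Measure flow and diameter on your rig before expressing sensitivity per unit shear.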